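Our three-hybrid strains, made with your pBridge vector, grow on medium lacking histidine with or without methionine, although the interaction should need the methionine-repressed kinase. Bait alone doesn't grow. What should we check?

My best bet is leaky kinase expression. Methionine turns the pBridge MET25 promoter down rather than off, and a little kinase can phosphorylate enough bait to activate HIS3. The deciding test is bait plus prey with the second pBridge cloning site empty, alongside a kinase-dead version.

1. If growth needs active kinase, repression is incomplete. Standard dropout mixes contain only about 0.13 mM methionine, so use 1 mM (about 150 mg/L) in both the overnight culture and the plates, and try 2 mM too. Then titrate 3-AT at 0, 1, 2.5, 5, 10 and 20 mM, looking for a level that allows growth only without methionine.

2. If bait and prey grow without kinase, test the prey with empty pBridge. Growth there means the prey activates the reporter independently of your bait, so you need 3-AT or a different prey fragment. Otherwise, the pair probably binds without phosphorylation, or a yeast kinase modifies the site. Losing growth when you mutate that site to alanine (phenylalanine for tyrosine) favours a yeast kinase, and 3-AT may still reveal stimulation by yours.

3. If bait plus kinase grows with empty prey vector, the kinase is making the bait autoactivate. Your bait-alone control only excludes this if it included the kinase. Try a shorter bait that retains the binding site.

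4. If kinase-dead supports growth but the empty site doesn't, the kinase may bridge the two proteins or retain some activity. A catalytic aspartate mutant and the bait site mutant help separate these.

You can run the controls together using three fresh transformants each. Wash the cells in water, adjust to an OD600 of 0.5, spot 5 µL of tenfold dilutions, and score after three to five days at 30°C. Include histidine-containing plates at each methionine level, because methionine itself affects growth.

If you never get a clean methionine switch, compare wild-type, dead and absent kinase without methionine, confirming expression by western. That is stronger evidence of kinase dependence anyway.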